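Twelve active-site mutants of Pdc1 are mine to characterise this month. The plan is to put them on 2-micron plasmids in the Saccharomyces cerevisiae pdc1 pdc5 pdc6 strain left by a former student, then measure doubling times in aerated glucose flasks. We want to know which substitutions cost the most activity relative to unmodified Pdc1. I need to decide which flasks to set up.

If a mutant grows as fast as the PDC1 control, I'll be tempted to call its substitution harmless. But an inherited host can limit every rescue to the same slow pace, hiding activity differences of around 30-fold. I won't see that my control is slow unless true wild type is on the shaker too.

So the first flasks, in triplicate and in the assay medium, will hold the wild-type parent and the deletion strain with empty vector, PDC1 or a decarboxylase already known to be weak but functional.

I want PDC1 well ahead of the weak enzyme and at most of the parent's rate, with about 70% as a workable mark. That would let me keep the strain. An in-between outcome means checking the rankings against activity.

Matching rescues would rule out ranking by growth here, without telling me why. A hidden background defect would be likeliest, though poor plasmid maintenance or tolerance is possible. If PDC1 lagged badly, I could redo the deletions in a healthy parent and retest. With only twelve mutants, my response to a failed check will be to assay their extracts.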